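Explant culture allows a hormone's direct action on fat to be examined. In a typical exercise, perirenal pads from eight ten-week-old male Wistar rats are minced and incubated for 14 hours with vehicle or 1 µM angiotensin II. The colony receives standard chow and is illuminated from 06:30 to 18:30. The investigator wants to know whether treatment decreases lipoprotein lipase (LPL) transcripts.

For this colony, tissue removal should begin at 12:30. The rule is to add six hours to lights-on, placing later donors shortly afterward and noting their times. Animals need food and water until euthanasia, because half a day of fasting can eliminate the response.

Good feeding cannot compensate for a dawn harvest, however. Suppression tracks the signaling protein phospholipase C β4, which is most plentiful in the later half of the light period. Fat obtained at lights-on or midway through darkness can give a false negative, and mid-morning behavior is unknown.

Divide each promptly dissected pad between the two conditions, hold preincubation constant, and freeze a spare piece. Normalize LPL Ct by subtracting reference-gene Ct. The treated-minus-vehicle difference is ΔΔCt, and 2^(−ΔΔCt) gives the fold change. If nothing changes, review the schedule and food supply, then measure phospholipase C β4 in the spare tissue.

This timing is a lightly supported default. Confirm it by comparing ΔΔCt from 06:30 and 12:30 harvests, and reassess it for other animals or depots.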